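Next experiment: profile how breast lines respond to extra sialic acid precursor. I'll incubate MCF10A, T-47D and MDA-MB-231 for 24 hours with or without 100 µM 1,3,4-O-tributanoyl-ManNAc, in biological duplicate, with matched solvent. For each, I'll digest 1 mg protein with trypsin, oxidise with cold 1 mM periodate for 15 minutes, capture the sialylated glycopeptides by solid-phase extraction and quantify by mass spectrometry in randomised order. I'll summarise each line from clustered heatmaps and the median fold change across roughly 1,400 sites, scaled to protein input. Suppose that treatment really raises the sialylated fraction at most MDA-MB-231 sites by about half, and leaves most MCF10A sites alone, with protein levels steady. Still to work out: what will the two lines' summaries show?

The main thing to check is whether a shift shared by most sites survives your processing. If you equalised the samples by median intensity or total captured signal, a widespread 1.5-fold rise would be divided away. You are scaling to protein input, however, which is fixed before enrichment and doesn't rise with sialylation when protein levels are steady. The shift should therefore remain, provided you carry equal proportions of each eluate forward and your software doesn't apply its own global normalisation.

The capture chemistry could also compress the response, because it mainly registers whether a glycopeptide carries any sialic acid and is fairly insensitive to additional residues on an already sialylated glycan. But you have specified a rise in the sialylated fraction, which is just what it measures. Saturation of the support would flatten that rise too, although sialylated glycopeptides make up a small part of a 1 mg digest and should be well within the capacity of a normal amount of resin.

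Finally, a recovery difference affecting a whole sample would move all its sites together, and taking the median of 1,400 wouldn't remove it. An error of roughly 10 to 20% would blur the estimate, but erasing your effect would require a consistent loss of about a third from the treated samples. Matched handling makes that unlikely, and the duplicates will give you some indication of the scatter.

You should see a median fold change near 1.5 for MDA-MB-231, or about 0.58 on a log2 scale, perhaps a little lower because some sites don't respond. MCF10A should sit near 1, or zero in log2. On a heatmap of treated-to-control log ratios, MDA-MB-231 will show a broad, moderate increase, while MCF10A will be mostly neutral with scattered changes. Use a common colour scale without centring each sample, and the summaries should faithfully show the difference between the lines.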